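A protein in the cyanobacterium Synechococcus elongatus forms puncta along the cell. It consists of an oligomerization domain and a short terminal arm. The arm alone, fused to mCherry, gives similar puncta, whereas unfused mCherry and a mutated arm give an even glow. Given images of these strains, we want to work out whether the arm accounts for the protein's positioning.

Puncta appear when enough molecules stay bound. Paired arms can hold on where single arms fall off, so puncta may require both sequence and pairing. Both controls remove the working sequence, leaving pairing untested. Yet mCherry may supply pairing, as limited evidence from E. coli suggests.

It follows that we must fix the sequence and vary the pairing. Fuse the arm identically to monomeric superfolder GFP (V206K) and its dimerizing variants (V206A and N149Y), then image at similar concentrations. Provided the free tags are diffuse, puncta with V206K show that no added dimerizer is required, while puncta with only the other two show sufficiency when dimerized.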